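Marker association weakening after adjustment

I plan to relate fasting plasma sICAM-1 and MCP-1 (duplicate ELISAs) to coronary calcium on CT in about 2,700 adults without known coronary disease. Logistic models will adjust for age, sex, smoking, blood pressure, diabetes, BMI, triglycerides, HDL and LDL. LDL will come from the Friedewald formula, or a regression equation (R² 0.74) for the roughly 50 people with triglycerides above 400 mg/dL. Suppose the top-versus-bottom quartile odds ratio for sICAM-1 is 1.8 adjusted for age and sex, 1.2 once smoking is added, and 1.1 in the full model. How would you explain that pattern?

The pattern is best explained by confounding, mainly from smoking. Once the usual risk factors are accounted for, sICAM-1 has little independent association with coronary calcium.

Smoking raises circulating sICAM-1 and also promotes coronary atherosclerosis. The top quartile will therefore hold more smokers than the bottom one, and a model with only age and sex credits their extra calcium to the marker. On the log-odds scale, the association falls from about 0.59 to 0.18 when smoking is added, so roughly 70% of it goes in that one step. The further fall to 1.1 fits a modest overlap with adiposity, diabetes, blood pressure and lipids.

Estimated LDL might give one pause, because an imprecisely measured covariate leaves some confounding uncontrolled. To matter here, though, the error would have to affect a substantial share of the cohort and be related to both sICAM-1 and calcium. The regression equation applies to about 50 of 2,700 people, under 2%, and still captures about three quarters of the variation in LDL. Moreover, the main drop occurs before LDL enters the model at all. Those estimates cannot account for it and are very unlikely to shift the final odds ratio appreciably.

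I would report the three models in sequence with their confidence intervals, stating that the age- and sex-adjusted association was largely explained by smoking. In a cohort this size, the interval around 1.1 will probably include 1, roughly 0.85 to 1.45 depending on how common calcium is, which leaves room for a small association but not one as large as 1.8. The result doesn't rule out a role for ICAM-1 in how smoking damages arteries, but it does indicate that the plasma level tells you little about calcification once you know a person's smoking status and other risk factors.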